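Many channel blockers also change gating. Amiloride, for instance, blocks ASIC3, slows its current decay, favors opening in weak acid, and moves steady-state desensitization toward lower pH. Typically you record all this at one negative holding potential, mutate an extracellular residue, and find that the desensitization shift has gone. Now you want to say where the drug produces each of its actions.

You may want to put block in the pore and everything else outside. But a mutation can erase an effect by disturbing gating itself, so examine the mutant without drug. Then measure each action separately in wild type, at negative and positive potentials. With amiloride, slower decay and enhanced opening survive at positive voltage, whereas the steady-state shift nearly disappears as block weakens. That suggests a pore contribution to the shift, although it does not prove a site. One gating effect cannot tell you how another will respond to voltage.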